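A reservoir's level cannot reveal how fast it is being filled, because outflow matters too. Fly cells drinking fluorescent dextran illustrate this. Latrunculin A slows both uptake and release, so after prolonged labelling, treated cells can glow as brightly as controls. Only a brief exposure, about a minute, shows how badly uptake is impaired.

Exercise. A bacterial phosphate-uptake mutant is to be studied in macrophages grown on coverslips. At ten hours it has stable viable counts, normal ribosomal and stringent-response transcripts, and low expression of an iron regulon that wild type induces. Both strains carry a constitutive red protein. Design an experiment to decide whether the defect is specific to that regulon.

Solution. The apparent signs of normal activity are all levels, which can hold up after input falls. Red protein made earlier persists, and RNA-seq describes the composition of the RNA pool without measuring its renewal. Like prolonged dextran labelling, both could hide a slowdown. General quiescence, known in one species' uptake mutant, would then be misread as specific regulation.

Since normal transcripts cannot show that the mutant can still induce genes, use a pulse. Here it must last long enough to make protein. Give both strains an anhydrotetracycline-inducible green reporter, and treat separate coverslips at one and ten hours with 300 ng/mL or vehicle for two hours. Score green bacteria among red ones, and confirm viability by plating. Provided wild type responds both times, an early-only mutant response indicates quiescence, while a sustained one warrants studying the regulon.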